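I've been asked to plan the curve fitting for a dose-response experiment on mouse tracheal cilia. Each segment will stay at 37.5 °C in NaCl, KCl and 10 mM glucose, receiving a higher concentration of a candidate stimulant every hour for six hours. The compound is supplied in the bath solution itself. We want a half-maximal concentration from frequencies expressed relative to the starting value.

I would normally worry about accumulating solvent, but this compound needs none. What bothers me is that dose and elapsed time increase together. When a living preparation has a moving baseline, any orderly series of treatments picks up that movement and can produce a convincing curve from nothing.

Here the highest dose meets the oldest tissue. Untreated trachea in this bath goes from the low twenties to about 30 Hz over six hours, so I could end up assigning a potency to an inert compound.

I'll keep the bath. At 37.5 °C, 150 mM NaCl, 4.15 mM KCl and 10 mM glucose sustain frequency for twelve hours without added calcium, magnesium or buffer. I just can't treat sustained as constant. The rise of roughly a third is unexplained, and dropping glucose would replace it with a decline.

Each mouse must therefore supply a second segment that gets plain bath solution at every addition and is filmed on the same timetable. I'll measure our own drift in a full-length pilot first. For the fit, I'll divide each treated frequency by its untreated partner's frequency at that hour.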